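RNA knockdown is meant to reveal what an enzyme does by depleting it. Yet the liver cancer line HepG2 has almost no message for the widespread enzyme NSD1, so an uneventful knockdown can be mistaken for redundancy.

Similarly, mice bought for the slow retinal disease rd6 can harbour a second mutation, rd10, which routine genotyping misses. Offspring with two copies degenerate quickly, and rd6 gets the blame. In both cases, an unexamined part of a trusted stock shapes the result.

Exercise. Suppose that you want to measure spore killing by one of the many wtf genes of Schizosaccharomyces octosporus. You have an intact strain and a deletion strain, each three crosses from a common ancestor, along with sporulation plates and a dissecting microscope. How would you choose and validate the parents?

Solution. The pedigree vouches for genes that nobody has examined, and any change in them will be attributed to the target. Here the counterpart of rd10 would be a related wtf gene, although it would shrink the effect, giving a misleading negative as in HepG2.

In S. pombe, gene conversion during ordinary crosses can make such a paralog an antidote to the driver. That is only a suspicion in your species, and since it involves altered sequence, checking expression won't settle it. Rank the paralogs by similarity to the poison, favouring antidote-only ones. Sequence them completely in both actual parents, using unique flanking primers. If one contains a tract copied from the driver, delete it in both parents and compare transmission with and without it.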